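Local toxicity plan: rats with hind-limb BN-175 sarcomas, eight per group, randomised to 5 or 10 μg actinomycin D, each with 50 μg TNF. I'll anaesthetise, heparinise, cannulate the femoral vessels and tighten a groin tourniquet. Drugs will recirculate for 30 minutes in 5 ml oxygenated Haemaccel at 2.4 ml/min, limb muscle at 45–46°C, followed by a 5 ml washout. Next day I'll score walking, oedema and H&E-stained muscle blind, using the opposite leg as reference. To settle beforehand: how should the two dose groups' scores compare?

Let's put on the board what differs between the groups and what they share. The difference is about 1 versus 2 μg/ml actinomycin D in the starting perfusate. Both get TNF, cannulation, a tourniquet, cell-free perfusion and heat. We can only see a dose effect if those shared insults leave room on the scoring scales.

We can take the surgery and perfusion first. Half an hour with oxygenated colloid is well short of the hours of ischaemia usually needed to kill much skeletal muscle. We might get some swelling and a temporary limp, but that alone shouldn't hide substantial drug toxicity.

Now we come to muscle at 45–46°C. Mild hyperthermic perfusion runs at about 38.5–40°C, and normal tissue injury climbs steeply above roughly 42°C. Using the rule that thermal dose doubles with each degree above 43°C, our 30 minutes equals roughly two to four hours at 43°C. That is enough to expect muscle necrosis, vascular leakage and nerve injury without any drug, and limited oxygen delivery and TNF are likely to worsen it. Since this is the temperature of the muscle itself, we can't count on cooling in the tubing. The opposite leg is neither heated nor perfused, so it cannot separate this damage from drug toxicity.

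We should therefore expect both groups to score at or near the worst values, with severe lameness, marked oedema, extensive necrosis and little discernible difference between doses. Some limbs may be unsalvageable, and similar scores would not mean that 10 μg is as safe as 5 μg. We shouldn't run this as written. We should check whether the temperature is an error, bring the muscle to about 38–39°C, and pilot a drug-free perfusion first. With sham and TNF-only groups at that temperature, any extra injury from the higher dose becomes interpretable.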